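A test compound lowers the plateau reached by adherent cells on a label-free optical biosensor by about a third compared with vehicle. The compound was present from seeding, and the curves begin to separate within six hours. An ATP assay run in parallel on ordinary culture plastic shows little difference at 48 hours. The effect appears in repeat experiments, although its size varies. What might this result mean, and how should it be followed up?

Most likely, the compound reduces spreading or adhesion without killing the cells. These sensors detect only material within roughly 200 nm of the surface, and six hours is too early for proliferation to explain much.

Alternatively, it may interfere with attachment to the sensor's particular surface, or alter the optical signal itself. ATP on plastic can also miss fewer, larger cells.

First, image and count cells on the sensor at 6 and 48 hours. Equal numbers with smaller footprints indicate reduced spreading, while fewer cells at six hours suggest poorer attachment. Actin and paxillin staining will reveal subtler adhesion changes.

Then run a dose series with cell-free compound wells, comparing addition at seeding with addition after attachment. Match the coating on both surfaces, and standardise seeding density and trypsinisation, which could explain the variability.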